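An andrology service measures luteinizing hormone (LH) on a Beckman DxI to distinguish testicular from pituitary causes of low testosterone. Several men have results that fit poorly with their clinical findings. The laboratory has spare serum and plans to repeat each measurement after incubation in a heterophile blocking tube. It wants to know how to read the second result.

Although blocking is meant to remove false signal, on this assay it can add some. Expect most sera to change little and a substantial minority to jump roughly 2- to 40-fold. No single correction factor can undo this.

Measure untreated and treated aliquots on both the DxI and a Roche Cobas, where treatment barely affects LH. A rise confined to Beckman suggests a tube artifact and must never be reported as corrected LH. A fall into agreement suggests real interference. Evidence in adults is thin, so test several interference-free sera alongside.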